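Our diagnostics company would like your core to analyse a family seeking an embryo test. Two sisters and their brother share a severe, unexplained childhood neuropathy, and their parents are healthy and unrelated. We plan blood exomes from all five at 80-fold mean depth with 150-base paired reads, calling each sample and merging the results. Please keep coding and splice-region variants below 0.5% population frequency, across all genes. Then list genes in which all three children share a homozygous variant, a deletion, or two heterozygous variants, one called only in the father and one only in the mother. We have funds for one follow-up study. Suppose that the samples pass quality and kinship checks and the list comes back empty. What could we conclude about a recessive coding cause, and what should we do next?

What would an empty list exclude? I could say only that no gene showed a qualifying genotype among the variants called. The filter assumes that both alleles are rare, visible to exomes and, for compound heterozygotes, detectable in parental blood.

Could chance dropout or a sample swap explain it? The depth and kinship checks make those unlikely. Mean depth does not rescue uncaptured exons, repeats or genes with near-identical copies, such as SORD and SMN1.

Could one allele be present but unpaired? Yes. Unrelated parents make two different alleles plausible, and a coding variant would be discarded if its partner were deep intronic, structural or a mild allele above 0.5%.

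Could both be called in the children and still be rejected? Yes, if one parent is a germline mosaic whose blood yields no call. Transmission to all three makes this less likely, but possible, and mosaicism could equally conceal a dominant cause. More simply, merging separately called samples can leave a true carrier parent with a missing genotype, failing your rule.

Can the existing data narrow things down? Under recessive inheritance, all three children should share both parental haplotypes at the locus. That is expected across about 1/4 × 1/4 = 1/16 of the autosomal genome, and common exome variants can map those regions approximately even when the mutations are invisible.

What would I do, then? I would report a recessive coding cause as not excluded. Before spending, I would jointly recall the exomes and inspect shared variants without the parental requirement, admitting single hits and commoner partners within those regions. If that gives a convincing candidate, the funds go to validating it; otherwise, they go to long-read genomes of the family.

I am confident that the negative is inconclusive, but would put a diagnosis at no better than even odds. An embryo test must wait for an established cause.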